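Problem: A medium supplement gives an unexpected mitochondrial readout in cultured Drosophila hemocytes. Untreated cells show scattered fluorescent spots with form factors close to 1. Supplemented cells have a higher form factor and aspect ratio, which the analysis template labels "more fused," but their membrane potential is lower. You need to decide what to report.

Likely cause: The template assumes that fragmentation makes objects rounder, which generally holds for tubular networks. Your spots already sit at the bottom of the scale defined by perimeter²/(4π × area). A rod three times as long as it is wide scores about 1.5, but so does a circle touching a bud one quarter its diameter. Both shapes also raise aspect ratio, so that index provides no confirmation.

Remedy:

1. Confirm that untreated mitochondria are punctate in every preparation.
2. Locate high-scoring objects in the original images and look for smooth tubes, buds, dumbbells and clumps. Confocal resolution of roughly 200–250 nm can conceal necks and gaps, so inspection alone is insufficient.
3. Make the deciding measurement, which is size. Fix both groups for transmission electron microscopy at the time point used for fluorescence. Measure the greatest distance across each profile, starting with 100–150 mitochondria per group from several independent preparations.
4. Plot the entire size distribution alongside preparation means, because even a long mitochondrion looks small when cut crosswise. A shift toward smaller profiles supports fragmentation despite the higher score. Longer profiles together with continuous tubules support elongation.
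5. Follow up the loss of potential. Look for mitochondria within autophagic vacuoles, increased autophagic flux, and reduced citrate synthase activity or mitochondrial DNA copy number. These would make fragmentation linked to mitophagy more plausible.
6. Replace the automatic label. Until sizes are available, state that circularity decreased, which could reflect elongation or budding. If profiles are smaller, write "consistent with fragmentation." Reserve statements about fusion or fission rates for live imaging.

Caution: The geometry applies to any species, but biological support for this reversal is sparse and comes from human macrophages, with budding inferred. Your hemocyte mitochondria may really have elongated, so let their measured size decide.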